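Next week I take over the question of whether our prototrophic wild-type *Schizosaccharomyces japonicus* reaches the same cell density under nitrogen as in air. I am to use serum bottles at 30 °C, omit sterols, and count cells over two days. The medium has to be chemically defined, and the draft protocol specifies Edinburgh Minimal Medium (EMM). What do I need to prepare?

Above all, I need evidence that EMM works in our bottles. This yeast grows anaerobically, but its record in EMM is inconsistent across labs, and the cause hasn't been found. I could mistake an EMM failure for an oxygen requirement.

I'll rehearse at 30 °C with replicate anaerobic bottles of EMM and yeast extract with supplements, live *S. pombe* passaged in both, and EMM in air. Each anaerobic line gets an aerobic overnight, a preculture in matching purged medium, and a transfer as exponential growth finishes. Only growth after that counts, since even *S. pombe* divides initially.

If that control persists, I'll check for oxygen and repeat. If *S. japonicus* fails in several conditions, I'll recheck strain, media and bottles. If EMM sustains it, I'll keep EMM.

Should anaerobic EMM alone fail, even in preculture, my defined fallback works at 30 °C. It is yeast nitrogen base without amino acids, with 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and 75 mg/l each of uracil, histidine and leucine. I'll include everything, confirm growth, and use it under both gases.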